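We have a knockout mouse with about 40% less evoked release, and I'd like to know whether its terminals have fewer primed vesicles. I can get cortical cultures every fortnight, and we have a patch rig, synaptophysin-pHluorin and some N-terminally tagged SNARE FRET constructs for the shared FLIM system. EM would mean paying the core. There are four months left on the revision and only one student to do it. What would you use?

I'd use the patch rig and measure the readily releasable pool with hypertonic sucrose. It is the assay reviewers expect for priming, it bypasses calcium influx, and one student can finish it in three or four cultures.

Record at DIV14 to 16, holding at −70 mV in TTX and a GABA-A blocker. Apply 500 mM sucrose for about five seconds by fast local perfusion, covering the whole dendritic field, and integrate the transient charge after subtracting the steady component. Aim for 20 to 30 cells per genotype, using littermates and recording blind. Fix the pipette position and flow rate, since slow delivery blunts the peak.

Collect minis beforehand and stain sister coverslips for VGLUT1 and MAP2, because smaller quanta or fewer synapses also reduce sucrose charge. If both are unchanged, a drop near 40% supports fewer primed vesicles. A normal pool points to lower release probability, which paired pulses in separate recordings without TTX can support.

Autapses are better if you already grow them, as they give evoked and sucrose charge from the same cell, but I wouldn't learn them now. If sucrose proves troublesome, use pHluorin with 40 stimuli at 20 Hz, normalised to ammonium chloride, though this depends on calcium entry. Skip FLIM, which doesn't count primed vesicles, and pay for EM only if reviewers ask about docking.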